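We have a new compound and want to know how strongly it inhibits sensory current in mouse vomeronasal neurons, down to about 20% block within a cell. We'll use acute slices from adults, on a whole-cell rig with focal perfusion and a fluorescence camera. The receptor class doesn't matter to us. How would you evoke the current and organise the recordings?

Start from the smallest change you need to see. When that change is a fraction of an evoked response, your choice of stimulus sets its absolute size. It is tempting to choose whatever activates the most cells, but abundant responders are little use if the change in each is buried in noise.

Dilute urine is that temptation here. About 40% of neurons respond, yet at 1:100 and −70 mV they give 2–4 pA, leaving about 0.6 pA for your smallest effect. You would miss weak inhibition altogether.

Use 17β-estradiol 3,17-disulfate (E1050) and plan around 500 pA, which makes your target 100 pA. The reason for its larger currents is unknown, and the figure rests on limited evidence, so check it in your strain.

Dilute a DMSO stock to 10 nM in extracellular solution on the day, with equal vehicle everywhere. Search the apical layer, perhaps by calcium imaging, allowing for a hit rate anywhere from below 1% to about 12%. Hold responders at −70 mV and give 5 s pulses, first in vehicle to establish recovery time, rundown and variability. If peaks vary by 10%, five pulses per condition should suffice. Calculate 1 − I(drug)/I(control) for each cell, and confirm recovery on washout.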